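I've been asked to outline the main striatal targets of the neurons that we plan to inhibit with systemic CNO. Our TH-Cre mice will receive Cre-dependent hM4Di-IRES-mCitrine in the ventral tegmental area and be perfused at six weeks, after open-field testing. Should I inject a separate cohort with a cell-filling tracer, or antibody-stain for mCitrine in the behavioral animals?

I'd be reading anatomy from a label that comes with a receptor, which gives me pause. When the two are one molecule, the label appears only where the receptor collects. That is probably why hM4Di-mCherry can miss dorsal striatal axons that free mCherry reveals, making inhibition at the cell bodies seem confined to the accumbens pathway.

But that needs a physical link, and an IRES starts translation of a separate protein. Our mCitrine will spread through the cytoplasm wherever the receptor is sent. It already is a cell-filling tracer, and a second cohort would only give me the same kind of map from different injections.

I'll use the behavioral animals, stain their midbrain and striatal sections for mCitrine, and report the labeled fields as projections of the transduced neurons.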